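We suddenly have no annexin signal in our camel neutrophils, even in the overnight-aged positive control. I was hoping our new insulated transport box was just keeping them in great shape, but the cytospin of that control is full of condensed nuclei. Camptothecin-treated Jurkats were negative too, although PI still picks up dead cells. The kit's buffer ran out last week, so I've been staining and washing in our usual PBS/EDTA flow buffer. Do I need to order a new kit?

No, your kit is very probably fine. Annexin V needs calcium to bind phosphatidylserine, and your PBS/EDTA buffer supplies none and chelates any that is carried over. PI doesn't need calcium, which is why it still works while both positive controls have gone negative.

You can buy binding buffer separately or make it from 10 mM HEPES, 140 mM NaCl and 2.5 mM CaCl2 at pH 7.4. Filter it and keep it at 4 °C. Don't just add calcium to PBS, because calcium phosphate can precipitate.

Wash the cells once in EDTA-free PBS and once in binding buffer, then resuspend in binding buffer at about a million per mL. Stain 100 microlitres with your usual amount of annexin (often 5 microlitres) and PI for 15 minutes at room temperature in the dark. Add 400 microlitres of binding buffer and run within an hour, without washing. Binding is reversible, so any washes you do need after staining must also be in binding buffer. Neutrophils clump more readily in calcium, so move them into it just before staining.

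To confirm, split some camptothecin-treated Jurkats or aged neutrophils and stain half in each buffer, with untreated or fresh cells alongside. The signal should return in the binding buffer half. If it doesn't, check the detector and settings for your annexin fluorophore, then try a borrowed aliquot of annexin. I'd only reorder if that works and yours doesn't.

Unfortunately, the annexin results since the buffer change can't be rescued, because early apoptotic cells will have been counted as live. The PI readings still tell you about membrane integrity, and you can score any saved cytospins for condensed nuclei. The transport box may well be helping, but those runs can't show it, so test it again once your positive control is back.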